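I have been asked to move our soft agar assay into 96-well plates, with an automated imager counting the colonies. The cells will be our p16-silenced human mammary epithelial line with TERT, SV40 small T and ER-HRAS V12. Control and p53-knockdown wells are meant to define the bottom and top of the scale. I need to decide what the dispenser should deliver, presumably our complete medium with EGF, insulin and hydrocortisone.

Each counted colony comes from a cell that managed to grow unattached, and with constant supplements many of these cells manage it despite intact p53. My bottom reference would sit near the top, however good the imager.

I will therefore dispense cells with 10% serum, induce RAS immediately, and add EGF, insulin and hydrocortisone only after three days. That timing separates knockdown from control, though it isn't proven superior in a direct comparison. As my format is new, I will first plate both schedules together in triplicate, from the same batches, and program one that separates the references.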